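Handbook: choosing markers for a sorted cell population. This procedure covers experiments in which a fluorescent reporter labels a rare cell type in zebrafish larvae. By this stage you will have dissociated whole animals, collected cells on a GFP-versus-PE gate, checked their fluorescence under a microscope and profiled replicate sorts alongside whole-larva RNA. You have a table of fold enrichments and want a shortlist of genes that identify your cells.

1. **Label the leading genes by organ before choosing any.** Co-sorted digestive cells can put pancreatic enzymes above both markers and stress genes. Autofluorescence or faint reporter activity gets such cells past the gate and microscope in every replicate.
2. **Set aside any foreign organ's block, and flag genes that track it across replicates.** A cell-exclusive gene's enrichment is about (s·x + b)/(r·x + b), where s and r are that cell type's sorted and reference RNA shares, x is expression and b is background. Abundant enzymes approach s/r, while modest markers shrink towards one.
3. **Let known, tissue-restricted markers set your search depth.** Good candidates may lie a hundred or more places down.
4. **Test that range by in situ hybridization in intact larvae.** qPCR on sorted RNA repeats any contamination. Expect many candidates to fail.
5. **Check before sorting again.** Gate reporter-negative siblings, image the viscera, and assay a pilot sort for trypsin, elastase and chymotrypsinogen. If digestive cells appear, tighten the gate, remove the viscera or require a second label. These precautions rest on reasoning, so repeat the assay to see whether they helped.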